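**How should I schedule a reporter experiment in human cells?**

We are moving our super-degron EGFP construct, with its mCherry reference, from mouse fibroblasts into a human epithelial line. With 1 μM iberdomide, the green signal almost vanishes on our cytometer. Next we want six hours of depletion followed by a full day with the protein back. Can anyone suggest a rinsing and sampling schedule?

Lower the dose first, and choose it by recovery. In mouse cells, 0.1–1 μM gives a rebound 3 h after washout that fades by 6 h, second wash or not. There, 10 nM degrades nearly as quickly and allows roughly 70% of baseline from 3 h through 24 h.

Human cells can be 10–100 times more sensitive, so try 0.1–10 nM and verify recovery yourself. Rinse, then compare (EGFP − background)/mCherry with washed vehicle at 0, 3, 6 and 24 h. Keep the lowest dose that depletes sufficiently without a later dip.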